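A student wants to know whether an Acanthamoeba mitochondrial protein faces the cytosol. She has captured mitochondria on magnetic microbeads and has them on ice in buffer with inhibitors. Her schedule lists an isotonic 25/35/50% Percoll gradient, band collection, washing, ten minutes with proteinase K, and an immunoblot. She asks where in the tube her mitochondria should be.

Collect at the usual 25%/35% interface. This follows from what the particles carry when they enter the gradient.

A particle sinks until it meets medium denser than itself. For a mitochondrion with material attached, the relevant quantity is:

Particle density = combined mass / combined volume.

The 25%, 35% and 50% layers start near 1.07, 1.08 and 1.10 g/mL. Undigested Acanthamoeba mitochondria, together with any adhering membrane, pass through the first layer and stop on the second. Microbeads do not change which interface they reach.

Proteinase K given before the spin can change the outcome. It probably releases light fragments of other organelles, taking away proportionally more volume than mass, so that intact mitochondria sink to 35%/50%.

In this schedule, however, the enzyme is added after the band has been collected. Nothing has cut those attachments at the time of centrifugation, and an undigested comparison gradient would simply duplicate her sample. She should withdraw about 2 mL, add 12 mL of isotonic buffer, pellet at 15,000 g for 10 minutes, and wash away the inhibitors before digesting.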